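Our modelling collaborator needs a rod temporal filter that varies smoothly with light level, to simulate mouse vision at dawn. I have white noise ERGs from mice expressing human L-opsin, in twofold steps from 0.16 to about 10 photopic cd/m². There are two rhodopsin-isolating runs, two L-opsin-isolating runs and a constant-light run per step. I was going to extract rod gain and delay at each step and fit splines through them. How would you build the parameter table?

These recordings arise when several LEDs vary together so that only one pigment's excitation changes, while the electrode sums all the retinal activity that follows. Rhodopsin modulation can therefore produce different waveforms at different backgrounds. Dim light gives the familiar rod shape. At roughly 2.5 to 10 cd/m², you may instead get an inverted cone-like response, rising near 15 ms and dipping near 40 ms, almost as large as the L-opsin response.

Automatic extraction would call that dip rod N1, and your simulation would inherit false gains and delays as dawn brightens. Build the table in this order.

1. Confirm that both stimulus types had the same mean chromaticity.
2. Cross-correlate each run with the targeted pigment's excitation, and treat the constant-light runs likewise. An individual LED may run in counterphase and give the wrong sign.
3. Classify every rhodopsin trace, which is the step that matters most. Check that it exceeds noise, then compare it with the dimmest rod trace and the negated L-opsin trace from that step. Use signed r, because r² conceals reversal.
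4. Admit only rod-shaped levels to the table. Send inverted traces separately as recorded, since flipping them or entering zeros would corrupt the splines.
5. For admitted levels, use the first 6 ms as baseline. Measure N1 (about 32 ms) and N2 (105 to 140 ms) from baseline, P1 (about 60 ms) from N1, and delays from zero lag.
6. Correlate the repeats point by point. Agreement can almost vanish near 2.5 cd/m², so avoid anchoring a spline there.
7. Fit within the admitted range, and tell your collaborator not to extrapolate beyond it.

Not every laboratory finds the same behaviour, so determine the boundary from your own traces. The mechanism is also unproven, and the model should not treat a horizontal cell route as established.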